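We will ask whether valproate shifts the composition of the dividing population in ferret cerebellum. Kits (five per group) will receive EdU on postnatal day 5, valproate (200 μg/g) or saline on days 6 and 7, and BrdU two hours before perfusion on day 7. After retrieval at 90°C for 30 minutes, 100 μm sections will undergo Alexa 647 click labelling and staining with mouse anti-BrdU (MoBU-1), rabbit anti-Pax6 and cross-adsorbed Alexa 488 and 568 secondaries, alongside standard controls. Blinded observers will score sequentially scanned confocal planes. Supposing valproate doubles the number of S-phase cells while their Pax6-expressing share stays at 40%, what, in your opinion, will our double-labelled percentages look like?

The percentage depends on its denominator. If 100 BrdU-positive cells in controls include 40 with Pax6, the equivalent treated sample will contain 200 and 80, so both counts double while their ratio holds.

False overlap is worth considering, because both markers are nuclear and Pax6-positive cells are tightly packed in the external granular layer. To distort 40% appreciably, though, a sizeable fraction of Pax6-negative nuclei would have to be miscalled. Different host species, cross-adsorbed secondaries and sequential scanning leave little room for cross-reaction or bleed-through, which single-stain controls would reveal, and confocal planes limit superposition of neighbours. Detection of the earlier EdU as BrdU would matter more, since it would add cells that had stopped dividing, but MoBU-1 discriminates well between the two analogues.

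I would expect about 40% of BrdU-positive cells to be Pax6-positive in both groups, correctly indicating no shift in composition by this marker. The doubling will appear in BrdU-positive and double-positive counts. The reverse percentage, BrdU-positive among Pax6-positive cells, would roughly double if the total Pax6 pool changed little. Your supposition doesn't fix the EdU overlaps, which depend on what the day 5 cohort subsequently does.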